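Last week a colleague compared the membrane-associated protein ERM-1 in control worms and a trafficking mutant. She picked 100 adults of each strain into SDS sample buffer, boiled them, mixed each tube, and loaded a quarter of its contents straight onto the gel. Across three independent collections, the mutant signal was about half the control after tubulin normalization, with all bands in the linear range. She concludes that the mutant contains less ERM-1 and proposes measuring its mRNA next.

Her conclusion is sound. A weaker band for a membrane-associated protein can mislead when worms are homogenized without detergent and then cleared, because even a slow spin may remove a different share of the protein from each genotype. In that case, the pellet and an uncleared sample need measuring.

Here the animals were boiled in SDS and loaded directly. Nothing was spun down and discarded, so her lanes already represent the total, and a pellet analysis is unnecessary. She should report the reduction with its variation between collections and proceed to the mRNA measurements.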